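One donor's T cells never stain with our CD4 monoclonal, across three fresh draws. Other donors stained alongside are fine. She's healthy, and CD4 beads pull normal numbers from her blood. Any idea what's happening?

She most likely has an inherited CD4 variant that your monoclonal can't recognize. Check whether your clone is OKT4, because a well-known polymorphism, commonest with African ancestry, abolishes that epitope. Homozygotes are generally healthy, and beads binding elsewhere on CD4 still work.

Stain her unselected cells with CD3, CD8 and a domain 1 clone such as SK3 or RPA-T4, alongside your current antibody in a separate tube and a control donor. Avoid bead-selected cells, since the capture antibody can block staining. Normal staining with the new clone essentially settles it, and you can switch your panel over.

If you already use a domain 1 clone, try OKT4 or the bead clone, then sequence CD4 if needed. Meanwhile, CD3-positive, CD8-negative gating gives a rough substitute in your existing data.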